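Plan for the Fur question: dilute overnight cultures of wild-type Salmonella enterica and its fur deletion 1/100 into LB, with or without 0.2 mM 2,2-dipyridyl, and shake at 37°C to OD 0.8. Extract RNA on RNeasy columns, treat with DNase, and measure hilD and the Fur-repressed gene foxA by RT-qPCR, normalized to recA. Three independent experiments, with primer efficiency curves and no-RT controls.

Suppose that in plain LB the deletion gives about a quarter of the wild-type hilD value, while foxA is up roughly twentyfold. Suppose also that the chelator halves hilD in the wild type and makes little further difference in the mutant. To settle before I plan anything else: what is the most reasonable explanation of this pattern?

Your final number is hilD RNA divided by recA RNA, so it is worth following both from the flask onwards. hilD expression depends on growth phase and aeration, and the mutant and chelated cultures may reach OD 0.8 later. Harvesting at matched density removes much of that difference. Some could remain, but a general effect of slow growth would not readily explain why the chelator lowers hilD only when Fur is present.

During harvest, short-lived messages can decay, but a fourfold artefact would need consistently different handling or decay between strains. Both transcripts are long enough to stay on an RNeasy column, which mainly loses small RNAs that you aren't measuring. Residual DNA would show in the no-RT controls, and your efficiency curves cover amplification. None of these steps offers a likely route for selectively losing three quarters of the mutant's hilD signal.

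The denominator deserves more thought. Losing Fur raises free iron and can increase oxidative DNA damage, which could induce recA and make hilD look low. To explain the whole result, however, recA would have to rise fourfold in the mutant and also double in the chelated wild type, where iron-driven damage should fall. A modest shift could alter the fold change, but is unlikely to create this pattern. Comparing recA Cq values at equal RNA input would reveal a shift that large.

The most reasonable explanation is that iron-loaded Fur promotes hilD expression while repressing foxA. The foxA rise confirms loss of Fur repression. Dipyridyl partly inactivates Fur in the wild type, giving a smaller hilD drop than deletion, and has little left to act on in the mutant. You can plan on Fur being a positive, iron-dependent regulator of hilD, although these data do not distinguish direct promoter activation from an indirect route, such as through H-NS or HilD autoregulation.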